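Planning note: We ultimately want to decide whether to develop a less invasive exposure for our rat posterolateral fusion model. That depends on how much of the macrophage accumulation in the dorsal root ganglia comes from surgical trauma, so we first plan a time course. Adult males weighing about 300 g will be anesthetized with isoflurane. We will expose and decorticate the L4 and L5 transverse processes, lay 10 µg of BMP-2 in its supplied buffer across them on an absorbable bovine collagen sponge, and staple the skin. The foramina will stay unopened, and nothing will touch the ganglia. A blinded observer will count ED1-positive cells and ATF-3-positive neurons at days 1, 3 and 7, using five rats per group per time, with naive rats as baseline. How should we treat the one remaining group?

My first thought is the usual vehicle control, with identical surgery and a buffer-soaked sponge. That would isolate what BMP-2 adds. But our decision depends on what the surgery contributes, so I need to ask whether a sponge group could stand in for trauma alone.

Bovine collagen is foreign material that macrophages help resorb, and it will be present during the week we sample. The supplied buffer is typically acidic, too. Closed foramina and untouched ganglia make direct injury unlikely, but they don't exclude diffusing mediators or irritation of nearby nerve endings. The implant might contribute very little, yet I couldn't establish that from these groups. If vehicle rats exceeded naive rats, I might blame the exposure for inflammation that would persist through any incision.

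Omitting the implant removes that ambiguity. I would lose the ability to separate BMP-2 from its carrier, but both would remain in a less invasive model, so I can accept that.

Should I omit decortication as well? That would isolate the exposure, but it would leave bone injury and bleeding lumped in with the implant. For this first estimate of total surgical trauma, I want them included. A small response would argue against redesign, while a large one would show room for improvement without guaranteeing it. Trauma could also amplify the response to BMP-2, so I would treat its share as approximate.

I would give the remaining group the same anesthesia, exposure, L4 and L5 decortication, closure and analgesia, with no sponge, buffer or BMP-2. I expect ED1 counts between those of naive and implanted rats, although I am much surer of the control than of that result. Counts approaching the implanted group's would justify developing the gentler exposure.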